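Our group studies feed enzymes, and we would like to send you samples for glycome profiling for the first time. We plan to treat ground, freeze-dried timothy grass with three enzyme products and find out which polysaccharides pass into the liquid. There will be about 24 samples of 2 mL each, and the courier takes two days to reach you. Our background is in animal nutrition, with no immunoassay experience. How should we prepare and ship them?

Please send the liquids separated from the grass, split into unheated and heated portions, and frozen on dry ice. Boiling can remove much of the arabinogalactan and rhamnogalacturonan-I (pectin) signal from un-pretreated grass digests, probably because protein-linked glycans precipitate. Cold only slows enzymes, though, which matters because our antibodies detect polysaccharides stuck to a plate, and small fragments wash away. We will compare your heated and unheated controls to choose the right portion for each antibody group.

1. Digest equal amounts of well-mixed grass. A reasonable start is 50 mg in 2.5 mL of 50 mM sodium acetate, pH 5, for two to four hours at 39 °C, adjusted to suit your products. Avoid rumen fluid, which brings its own enzymes.
2. Include grass in buffer without enzyme, since some polysaccharides dissolve unaided, and each product without grass, since carriers can react with antibodies. Five replicates of the four grass treatments, three product blanks and one buffer blank make 24.
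3. Immediately after digestion, chill on ice for 5 minutes, centrifuge at about 10,000 × g for 10 minutes at 4 °C, and transfer the liquid to screw-cap tubes. Heating with the grass present could extract extra material.
4. Heat 0.5 mL of every sample, including controls, in boiling water for 10 minutes, then cool and spin again. Keep the rest on ice. Tell us if a product is designed to withstand pelleting, as it may survive this step.
5. Freeze both portions promptly, ideally at −80 °C, keeping about 0.3 mL of unheated liquid as a backup. Use polypropylene tubes with room for expansion and freezer-proof labels marked heated or unheated, and add no preservative or glycerol.
6. Bag the tubes and pack them in a vented, insulated box with 5 to 10 kg of dry ice, declared to the courier. Confirm the date with us, ship on a Monday or Tuesday, and check import paperwork if crossing a border.
7. Email the tracking number and a sample list giving grass mass, liquid volume, buffer, product, dose and incubation conditions, plus any product data sheets.

If dry ice is difficult, freeze-dry equal, recorded volumes of both portions and send them tightly sealed with desiccant at room temperature.

Freeze the grass pellets too. A very effective enzyme can give a weak signal by cutting its target too small, and the pellets let us check what was removed.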